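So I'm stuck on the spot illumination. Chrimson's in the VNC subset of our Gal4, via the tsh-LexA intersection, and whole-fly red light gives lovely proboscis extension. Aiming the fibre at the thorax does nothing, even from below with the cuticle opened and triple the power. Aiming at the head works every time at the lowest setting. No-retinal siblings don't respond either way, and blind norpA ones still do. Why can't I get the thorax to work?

My best bet is that the Chrimson driving extension is in the head. Low power works there, while triple power on an exposed VNC fails, which argues strongly against poor light penetration. Your controls show that the response depends on Chrimson, but they don't locate it.

There are three possibilities, likeliest first:

1. The intersection includes head neurons. tsh-LexA isn't guaranteed to be VNC-only, and if you use a flip-out, transient developmental expression labels cells permanently. A few subesophageal zone (SEZ) neurons, proboscis motor neurons or taste neurons would be enough. With Trh-Gal4, for example, the flip-out can leave a few lateral SEZ and posterior lateral protocerebral cells, though your driver may leave different cells or none. You'd need a tighter intersection or adult-restricted Flp.
2. Chrimson is expressed independently of the intersection, through a leaky stop cassette, Flp or effector insertion. Test retinal-fed siblings lacking tsh-LexA, and others lacking Gal4. If either responds, replace the leaky component.
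3. You're stimulating the brain terminals of ascending neurons. This would preserve a VNC origin, though I'd expect light on their exposed VNC portions to work too.

I'd stop raising the power and stain for Chrimson's own tag in several flies that responded, keeping the brain, neck connective and VNC attached. A separate reporter may not reproduce the pattern. Look for cell bodies throughout the brain, especially around the SEZ, and axons ascending through the neck. Check the labellum and pharynx as well, since their sensory cell bodies are lost in a normal brain dissection.

If you find only ascending axons, trace them to their origin and aim there and at the neck, with the head shielded. Check fibre delivery using a driver with a known thoracic response, such as one for leg motor neurons.

If you find head cells, try the same Gal4 with tsh-Gal80 or a brain-restricted Otd-Flp intersection, confirming by staining that those cells are still included. Extension that persists without VNC expression would show that head cells are sufficient. Credit the VNC subset only if your intersection still drives extension with the head cells verifiably excluded. Until you've separated them, attribute the behaviour to the combined population and name each labelled group.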